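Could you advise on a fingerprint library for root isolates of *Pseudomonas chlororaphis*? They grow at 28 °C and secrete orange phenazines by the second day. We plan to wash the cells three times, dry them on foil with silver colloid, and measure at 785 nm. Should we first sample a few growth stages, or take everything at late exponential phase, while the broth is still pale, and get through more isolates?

Your cleaning step comes before a step that can break cells open. Washing only deals with what is outside, so anything that escapes later reaches the detector, including compounds awaiting export. Nor does the liquid around a cell tell you how much it holds.

For you, drying could deliver phenazines to the silver even from a pale culture. Isolates caught with different stocks would then look unrelated, and you might attribute the difference to purines or to taxonomy. This is a suspicion for your species. The evidence, from one laboratory, concerns *P. aeruginosa*, where drying seems to release cell contents. Pyocyanin can dominate that organism's washed-cell spectrum at 6 hours while being negligible at 3 hours and in blue-green 24-hour cultures.

So sample the stages first, going by your own growth curves. Start cultures at one optical density, take early exponential, late exponential and stationary cells, and adjust each harvest to 0.3. Compare whole spectra with your species' phenazines and with nucleobase standards on the same colloid. Also measure the filtered final wash and the supernatant of an undried cell and colloid mixture. If drying is responsible, pigment bands should appear only with dried cells. Run triplicates on three days, check each isolate, and then fix the library's harvest stage.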